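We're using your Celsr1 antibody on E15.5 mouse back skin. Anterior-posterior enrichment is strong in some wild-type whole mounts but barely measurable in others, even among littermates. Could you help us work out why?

My best bet is variation in which cells are being measured. Celsr1 polarity is clearest in the basal epidermis, and whole mounts undulate, so a single plane or maximum projection can mix in suprabasal cells and wash out the signal. Collect stacks at about 0.5 µm steps with an E-cadherin co-stain, and measure only the basal layer in flat areas between follicles. Exclude dividing cells, which internalise Celsr1.

Next, check orientation. If a piece rotates during mounting, an anterior-posterior score falls, reaching zero at 45 degrees. Cut an asymmetric notch at the anterior edge during dissection, always sample the same region of the back, and avoid stretching the skin. Calculating polarity magnitude and angle separately will show whether your weak samples are simply misaligned.

Uneven fixation or penetration is the third candidate, especially as littermates differ in stage and the skin is thickening at this age. Try fixing flat in fresh 4% paraformaldehyde for one hour, timed identically for each embryo. Permeabilise with 0.3% Triton X-100, then incubate free-floating in primary overnight at 4°C with rocking, extending to 48 hours if the centre stains poorly. Record limb stage and follicle development too.

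The quickest way to separate these is to reimage one strong and one weak sample side by side. Polarity that returns in the basal plane points to sampling, while strong polarity at the wrong angle points to mounting. Good staining only near cut edges suggests penetration, and uniformly dim Celsr1 with crisp E-cadherin suggests fixation or antibody conditions.

If it remains unclear, stain strong and weak specimens together with one antibody aliquot, and add Frizzled6 or Vangl2 as an independent readout. If those are polarised where Celsr1 is not, send us the lot number, dilution, fixation details and example stacks so we can investigate the antibody.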